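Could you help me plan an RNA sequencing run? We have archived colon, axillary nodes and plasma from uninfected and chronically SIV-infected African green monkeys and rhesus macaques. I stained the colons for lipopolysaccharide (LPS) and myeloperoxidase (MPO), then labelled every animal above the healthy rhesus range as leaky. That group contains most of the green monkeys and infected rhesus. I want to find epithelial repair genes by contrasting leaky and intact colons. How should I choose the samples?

Redo the labels first, or your repair genes may simply be species differences. Healthy green monkeys carry more LPS and MPO in the lamina propria than healthy rhesus, sometimes as much as infected rhesus, beneath an intact epithelium.

1. Express each stain as 100 × positive area / tissue area, averaged over 9–12 fields at 200×. Compare each infected animal with the spread among uninfected members of its species.
2. Stain claudin-3, trace three or four stitched stretches at 100×, and calculate 100 × damaged length / total length.
3. Add anti-E. coli staining in the colon, and stain the axillary nodes for both microbial markers.
4. Confirm with plasma LPS, soluble CD14 and intestinal fatty acid-binding protein.

Reserve "leaky" for animals with staining above their species' baseline, epithelial breaks and microbial products in the node. Then select samples for contrasts within species. You may have no leaky green monkeys at all. Their high baseline is known from few animals, so let your own controls set the range.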